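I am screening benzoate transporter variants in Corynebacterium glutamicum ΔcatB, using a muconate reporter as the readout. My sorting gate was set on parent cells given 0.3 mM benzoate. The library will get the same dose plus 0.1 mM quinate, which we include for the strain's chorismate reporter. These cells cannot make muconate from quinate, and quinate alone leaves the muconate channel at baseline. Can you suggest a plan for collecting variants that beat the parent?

Reset the gate using parent cells given the library's exact feed. Even 0.1 mM quinate can amplify the benzoate response, so ordinary cells could pass your present gate.

First measure replicate parent cultures with neither compound, each alone, and both. Divide the signal that benzoate adds with quinate present by the signal it adds without quinate. A ratio reliably above 1 shows enhancement.

If you need independent channels, delete qsuB, which diverts quinate carbon to protocatechuate and is required for this boost. Then repeat the four feeds and recalibrate both reporters.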